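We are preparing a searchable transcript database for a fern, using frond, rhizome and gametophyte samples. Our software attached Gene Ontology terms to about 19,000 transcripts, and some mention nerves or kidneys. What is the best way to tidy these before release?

Avoid deleting whole animal branches, because some legitimate plant terms lie beneath them or regulate their processes. Ferns have little experimental annotation, so gather experimentally supported terms from all green plants. Add plant-only terms, then all ancestors, to form your allowed list.

Let taxon constraints flag entries for individual review. Preserve genuine plant functions, remove unsound annotations, and refresh the ancestors.

For each fern prediction outside the list, follow every upward path and substitute the first allowed term. Display these substitutes as provisional, with the original assignments available alongside them.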